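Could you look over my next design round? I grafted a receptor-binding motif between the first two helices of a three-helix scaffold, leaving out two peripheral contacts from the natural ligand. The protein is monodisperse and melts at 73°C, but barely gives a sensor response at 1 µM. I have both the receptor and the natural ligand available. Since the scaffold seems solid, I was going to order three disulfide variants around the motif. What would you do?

I would move one of those disulfides to the far ends of helices one and two, entirely within the scaffold. Your melt shows that the protein folds, but those helices could still be shifted or spread apart. Fastening them at a distance can improve affinity by over an order of magnitude and beat crosslinks beside the motif. That rests on few observations, so keep one junction pair and one pair connecting the motif to helix three.

Look for Cβ distances of roughly 3.5–4.5 Å and χ3 close to ±90°, avoiding residues that touch the receptor or support the motif. Meanwhile, mutate the two omitted contacts in your natural ligand and measure its KD. That is your realistic target.

Once you have ruled out disulfide-linked dimers, test all three variants with the parent from 5 nM to 50 µM. Follow with twofold dilutions around each protein's own KD, leaving generous dissociation time. Advance the variant with the best affinity and off-rate, even if another melts higher. If possible, solve its complex structure to check the geometry.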